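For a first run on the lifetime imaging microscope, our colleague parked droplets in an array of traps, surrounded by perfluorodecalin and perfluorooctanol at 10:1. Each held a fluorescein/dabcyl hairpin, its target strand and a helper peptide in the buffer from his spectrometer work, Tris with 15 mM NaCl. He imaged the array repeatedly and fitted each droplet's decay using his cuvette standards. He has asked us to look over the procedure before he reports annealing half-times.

A lifetime image is built from the arrival times of photons emitted inside droplets, where DNA is always close to an oil boundary. Parking the droplets does not remove that boundary. In this carrier, low salt can make a hairpin decay differently from its cuvette standard, even if the standard is indifferent to salt. His half-times may therefore include an artefact whose size and direction he would have to measure.

The main revision is to repeat the run at 150 mM NaCl. Every aqueous feed should contain that, plus 25 mM Tris (pH 7.5) and 0.2 mM MgCl2, with hairpin initially at 1 µM. Peptide and DNA need separate predilution to avoid aggregates.

He should first image unreacted hairpin and preformed duplex, with and without peptide, alongside matching cuvette measurements. Reasonable margins are about 0.03 on amplitude fractions, 10–20% on hairpin lifetimes and 3% on the duplex lifetime, with reduced chi-squared under 1.1 when fitted together.

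Because 150 mM has support from only one system, a remaining mismatch means increasing salt in both formats. A better-passivating surfactant, validated afresh, is the fallback if salt fails or must stay low. The peptide must still bind in the final buffer. Equilibrated droplets should also give constant decays across traps and over the imaging period.

For kinetics, time since mixing replaces the distance-over-speed calculation used in flow. He can obtain product fraction α from F = (1−α)F_start + αF_product, convolved with the microscope's response, with validated standards fixed at unit summed amplitude. This presumes that conformer exchange far outpaces annealing.

Should a few consecutive frames show patterned residuals, he can include an intermediate fraction β through F = (1−α−β)F_start + β exp(−t/τ) + αF_product, keeping τ common to all frames. Extended stopped-flow traces would help show whether the apparent product is really a bright intermediate.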